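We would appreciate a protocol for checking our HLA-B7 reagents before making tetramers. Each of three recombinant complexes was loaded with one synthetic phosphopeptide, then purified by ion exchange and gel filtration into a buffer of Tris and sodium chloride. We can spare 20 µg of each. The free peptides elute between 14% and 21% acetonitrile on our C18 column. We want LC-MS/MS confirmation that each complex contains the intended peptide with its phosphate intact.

Spectra in this kind of check come from a single known ligand, released in abundance when acid unfolds a purified complex. Cleanup becomes harder when scarce, unknown ligands are isolated from detergent lysates. There, C18 can lose hydrophilic peptides and carry over suppressing contaminants, which makes a hydrophilic interaction tip worthwhile.

Your complexes are in plain buffered salt, and all three peptides bind C18 and elute below the acetonitrile limit normally used to hold back β2-microglobulin. Ordinary C18 desalting is the right choice.

1. Transfer 5 µg of each complex, roughly 100 pmol, to its own low-binding tube. Prepare a buffer blank and a control of each free peptide alongside them.

2. Bring each to 100 µL with a final concentration of 0.5% trifluoroacetic acid (TFA). Confirm that the pH is below 3 and leave for ten minutes at room temperature.

3. Wet a fresh C18 tip for each sample with 100 µL acetonitrile, then equilibrate twice with 100 µL of 0.1% TFA.

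4. Load slowly and wash twice with 100 µL of 0.1% TFA to remove Tris and salt.

5. Elute twice with 50 µL of 28% acetonitrile/0.1% TFA, leaving most of the protein behind.

6. Dry the eluates and redissolve them in 100 µL of 0.1% formic acid. Dilute as needed to inject about 100 fmol.

7. Run the buffer blank first, the complexes next, and the free peptides last, with blanks between them to reveal carryover.

8. Match precursor mass, retention time, and fragments to each control. Allow +79.9663 Da for phosphate, check the fragments that locate it, and look for the unphosphorylated form.

There is no complex mixture to enrich, so skip Fe-IMAC, along with the nuclease treatment and esterification that support it. Proceed to tetramers once each ligand matches its control.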